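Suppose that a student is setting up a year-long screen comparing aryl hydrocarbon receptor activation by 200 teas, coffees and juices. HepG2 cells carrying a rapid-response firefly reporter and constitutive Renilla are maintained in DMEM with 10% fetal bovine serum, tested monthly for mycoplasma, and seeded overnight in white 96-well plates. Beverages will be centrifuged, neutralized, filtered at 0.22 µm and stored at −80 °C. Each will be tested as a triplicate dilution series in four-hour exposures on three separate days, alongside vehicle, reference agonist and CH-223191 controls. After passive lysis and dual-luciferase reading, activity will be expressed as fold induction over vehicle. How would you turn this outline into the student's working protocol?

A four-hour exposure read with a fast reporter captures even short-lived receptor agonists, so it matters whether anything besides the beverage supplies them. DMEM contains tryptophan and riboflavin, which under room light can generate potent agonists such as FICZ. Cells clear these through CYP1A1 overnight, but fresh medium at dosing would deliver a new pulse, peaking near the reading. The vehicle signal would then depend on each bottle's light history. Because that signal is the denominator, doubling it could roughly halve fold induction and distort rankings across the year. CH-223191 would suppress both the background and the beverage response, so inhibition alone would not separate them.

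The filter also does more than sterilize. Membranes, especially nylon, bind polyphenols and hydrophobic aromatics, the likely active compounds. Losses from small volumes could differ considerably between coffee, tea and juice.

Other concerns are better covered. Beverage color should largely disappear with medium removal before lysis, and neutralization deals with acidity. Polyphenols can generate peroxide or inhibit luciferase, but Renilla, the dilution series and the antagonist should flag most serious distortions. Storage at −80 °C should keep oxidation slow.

An ordinary low-binding membrane should limit filter losses, which leaves the medium, since it affects every denominator. Would darkness or overnight conditioning make it inert? Neither can be assumed to. Tryptophan remains available, agonists may form by routes that need no light, and fetal bovine serum can both supply and bind ligands. If that background is large, a weak beverage becomes a small increment on a bright, variable signal, and normalization cannot recover it. Yet the exposure lasts only four hours, so the cells should manage without medium.

The protocol should therefore seed in normal medium, then aspirate, rinse gently and expose in 100 µL of warm PBS per well. Beverages start at 10% by volume, with matched solvent in all controls, and attachment is checked before lysis because calcium-free PBS loosens cells. Before screening, run vehicle wells in PBS and in the usual medium, with and without 10 µM CH-223191, on three days. Begin once PBS gives a low, stable baseline that the antagonist barely reduces. Report the results as activity in PBS, since rankings could differ in a protein-rich fluid.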